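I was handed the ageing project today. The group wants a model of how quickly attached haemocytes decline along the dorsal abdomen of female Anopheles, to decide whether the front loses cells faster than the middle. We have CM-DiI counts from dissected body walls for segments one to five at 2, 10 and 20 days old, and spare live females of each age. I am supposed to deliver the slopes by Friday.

Segment one borders the flight muscles, and these counts were made after cutting there. Torn fibres take up CM-DiI and mask nearby haemocytes, so my front-end values are probably too low. I cannot assume that the loss is equal at every age, which puts the slopes in doubt too. I have no correction factor to rescue them.

I therefore need fresh counts from uncut females before fitting anything. I will inject the dye away from the scoring area, allow 20 minutes at 27°C, chill each female and restrain her back upwards without squeezing the thorax. With the wings aside, I can count promptly through the cuticle. I will score all five segments this way, within fixed boundaries, so that preparation is not confounded with position.

Afterwards I will dissect some of those same females, recount, and subtract each dissected count from its intact partner, watching for newly bright muscle. I must also check visibility at each age, because darker cuticle or stronger autofluorescence could imitate a decline. Friday may have to slip.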